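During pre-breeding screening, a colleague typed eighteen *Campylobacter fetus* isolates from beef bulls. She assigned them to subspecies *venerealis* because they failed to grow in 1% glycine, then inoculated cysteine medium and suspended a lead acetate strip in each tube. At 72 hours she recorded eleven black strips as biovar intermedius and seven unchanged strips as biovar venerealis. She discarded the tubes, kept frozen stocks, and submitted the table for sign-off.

The seven venerealis calls cannot be approved yet. Stopping at 72 hours is customary, but it overlooks something like one in five intermedius isolates. Two or three of her seven could easily be slow H₂S producers.

She should first secure the subspecies of all eighteen, because glycine tolerance can mislead in both directions. Both nahE and ISCfe1 must amplify, as subspecies *fetus* generally blackens strips too and *C. hyointestinalis* may carry ISCfe1. ISC2 primers are predicted to miss fewer isolates than the 2007 set, so any isolate positive only for nahE with the older set needs an ISC2 retest.

The essential correction is to repeat the strip test for a full five days. The cysteine cultures belong in a sealed container, microaerobic at 37 °C, ideally alongside a known strain of each biovar. An uninoculated tube is needed so that contamination is not mistaken for delayed blackening. At 72 hours, unchanged strips are merely pending, however healthy the cultures look. Any strip that is black by day five indicates intermedius, and this should catch most of those missed.

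Whatever remains unchanged should go to L-cysteine transporter PCR, which she could also run straight away to save time. Intermedius gives 714 bp and venerealis gives 310 bp. Where the larger product accompanies a negative strip, she should list both and conclude intermedius. Sequencing can examine the transporter, though even an intact one does not ensure visible H₂S.

Her revised table should give methods and incubation times, with "presumptive" beside any venerealis call lacking PCR. Confirmed infections should be reported without awaiting biovars.

Finally, the case for five days rests on modest evidence and says nothing about longer periods or different media. Comparing her readings with PCR over time will give the local intermedius share p and miss rate m. Barring false positives, a negative then has probability pm/(pm + 1 − p) of being intermedius.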